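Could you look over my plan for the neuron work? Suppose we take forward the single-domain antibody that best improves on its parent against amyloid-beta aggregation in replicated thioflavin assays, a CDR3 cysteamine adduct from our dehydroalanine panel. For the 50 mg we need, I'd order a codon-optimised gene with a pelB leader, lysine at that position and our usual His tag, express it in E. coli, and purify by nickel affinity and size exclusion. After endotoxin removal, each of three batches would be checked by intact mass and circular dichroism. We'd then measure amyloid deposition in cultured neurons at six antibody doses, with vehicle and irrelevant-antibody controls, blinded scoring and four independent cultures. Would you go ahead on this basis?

The molecule you would produce is different from the one that won your screen. Adding cysteamine to dehydroalanine gives thialysine, which has sulfur in place of lysine's gamma methylene. Lysine is the natural substitute and may well work, but its side chain has slightly different geometry and a more basic amine. Both amines should be mostly protonated in culture medium, so charge worries me little.

Stereochemistry is the larger risk. Forming dehydroalanine erases the configuration at the alpha carbon, and thiol addition usually returns a mixture of L and D forms. A D residue could reshape CDR3, and if that fraction supplies the improvement, an expressed protein containing only L-lysine would lose it. I can't tell whether that applies here, and replicating the thioflavin assays on the adduct would not reveal it. Intact mass and circular dichroism would also pass a well-folded antibody that had lost its advantage, so a weak result in neurons could be mistaken for a failure to translate into cells.

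The rest looks sound. Periplasmic export should allow the disulfide to form, although 50 mg may take several litres. Size exclusion and endotoxin removal address the likeliest preparation artefacts, while the irrelevant antibody, blinding and independent cultures cover nonspecific protein effects, scoring bias and culture variation.

I would order the gene but hold the scale-up until you have made about a milligram and compared it with the adduct and the parent in your existing thioflavin assay, across matched concentrations and using the same amyloid-beta preparation. If the lysine variant retains the improvement, proceed as written. If it does not, make the neuron material by the original dehydroalanine and cysteamine route.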